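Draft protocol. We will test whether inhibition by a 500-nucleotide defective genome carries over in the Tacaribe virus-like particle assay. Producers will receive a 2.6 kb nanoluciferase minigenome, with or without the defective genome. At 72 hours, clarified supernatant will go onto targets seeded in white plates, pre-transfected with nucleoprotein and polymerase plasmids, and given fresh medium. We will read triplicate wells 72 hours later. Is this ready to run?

Comments. The cells that report the result are being equipped to respond as strongly as possible. A response near its ceiling barely changes when whatever drives it weakens. Honeybees trained on an odour blend can extend their proboscis equally to all its components until these are diluted, probably because a strong smell triggers even a faint memory.

Your boosted targets resemble that strong smell. Extra nucleoprotein and polymerase largely hide Tacaribe interference even though less minigenome is packaged, probably by relieving competition for those proteins. You could wrongly report that inhibition stops in the producers. Please revise as follows.

1. Make untransfected targets the primary readout, and split each supernatant between them and the boosted set.
2. Confirm that their control signal clearly exceeds background from producers lacking polymerase, and falls when the supernatant is diluted.
3. Within each set, divide signal with the defective genome by signal without it. Masking should give a ratio below one in untransfected cells and near one in boosted cells.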